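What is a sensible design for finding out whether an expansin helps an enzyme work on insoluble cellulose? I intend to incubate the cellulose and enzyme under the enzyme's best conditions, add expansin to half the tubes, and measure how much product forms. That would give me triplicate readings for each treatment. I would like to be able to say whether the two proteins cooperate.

Run that comparison at three pH values from the outset: the enzyme's optimum, about one unit below, and about one unit above. The pH where an enzyme works fastest can be a poor place to see it being helped. In vitro, the expansin EXLX1 gives Equisetum hetero-trans-β-glucanase no significant help in grafting cellulose at its optimum of 5.5, yet helps moderately at 6–6.8 and most at 4.5. That pattern isn't established for other pairs, but the extra tubes cost little.

Give every pH its own triplicate control without expansin. If the expansin comes as a crude lysate, make that control empty-vector lysate, because buffer won't account for everything else the cells contribute. Check the actual pH in mock mixtures, and pick an enzyme dose and time that keep product formation linear in all three conditions.

Subtract inactivated-enzyme blanks, then calculate both treated minus control and treated divided by control, since a small baseline can make a trivial gain look impressive. If expansin clearly beats its control at any pH, report enhancement and name that pH.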